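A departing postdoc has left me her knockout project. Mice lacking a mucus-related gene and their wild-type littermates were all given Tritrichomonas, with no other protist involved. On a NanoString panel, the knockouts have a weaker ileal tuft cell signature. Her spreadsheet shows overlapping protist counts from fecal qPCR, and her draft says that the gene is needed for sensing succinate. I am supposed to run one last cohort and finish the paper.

Before I defend a sensing defect, I need to know whether both genotypes house as many protists. Her numbers describe what leaves the animal. Those could overlap even with a depleted cecum, and cecal abundance is the better guide to tuft gene expression. Altered mucus makes me especially wary.

I considered ileal contents, but their qPCR fails too often. Cecal succinate won't settle it either, because it can look ample in weak responders.

So each mouse, including uncolonized littermates, will give me cecal contents alongside feces and ileum. I'll process about 150 mg with two rounds of bead-beating separated by five minutes at 95°C, then quantify ribosomal DNA against diluted amplicon. My model will be signature score against log cecal copies, genotype and sex. Knockouts lying lower on the wild-type line would suggest poorer colonization. Knockouts beneath that line would keep her claim alive.

I'll also challenge uncolonized mice with 100 mM succinate water for four weeks, though that could overwhelm a mild defect. I'm extrapolating from sparse co-infection evidence, so I'll plot both sample types to check.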